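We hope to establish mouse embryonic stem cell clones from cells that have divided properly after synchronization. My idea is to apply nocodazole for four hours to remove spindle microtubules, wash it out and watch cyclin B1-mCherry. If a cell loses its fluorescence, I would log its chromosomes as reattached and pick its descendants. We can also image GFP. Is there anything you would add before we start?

Add Mad2-GFP, whose foci usually reveal unattached chromosomes. Among W303 yeast washed after three hours' nocodazole in raffinose/galactose, over half of those fully degrading cyclin B start before foci disappear. That needn't carry over to stem cells, but if it does, you could pick clones with missegregated chromosomes.

In that yeast, additional Mad2 or the APC-A mutation lessens missegregation at the price of later mitotic exit, and APC-A frequently leaves nuclei undivided.

For your cells, film both colors beside untreated controls. If foci commonly outlast degradation onset only after treatment, track chromosomes too and pick from divisions that segregate cleanly.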